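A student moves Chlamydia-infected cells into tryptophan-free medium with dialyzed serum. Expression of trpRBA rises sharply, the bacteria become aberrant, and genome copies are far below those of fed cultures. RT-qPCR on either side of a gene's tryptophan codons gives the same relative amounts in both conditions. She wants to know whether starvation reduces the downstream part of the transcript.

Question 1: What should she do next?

She should repeat the experiment with 120 µM indolmycin in tryptophan-free medium and include a positive control for downstream transcript loss, called polarity. In HeLa cells, 8 to 28 hours after infection is a starting window. She also needs replete medium, tryptophan-free medium with vehicle, and confirmation with titrated interferon-gamma.

Question 2: Why are her starvation markers insufficient?

Withdrawal can bring about persistence and roughly 100-fold trpRBA induction without polarizing ytgCR, which does respond to the harsher treatments. Polarity probably requires a deeper loss of charged tRNA. For now, she can say only that none was detected under medium-only limitation.

Question 3: When could she trust an unchanged ratio?

She should calculate 2^(Ct5′ − Ct3′) with primers of 95–105% efficiency and compare conditions. A flat result becomes meaningful when a known response, such as a fall in ytgD:ytgA relative to controls, appears in the same indolmycin samples. Because the treatment difference rests on limited evidence from one serovar L2 gene, measuring within ytgCR is a useful additional check.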